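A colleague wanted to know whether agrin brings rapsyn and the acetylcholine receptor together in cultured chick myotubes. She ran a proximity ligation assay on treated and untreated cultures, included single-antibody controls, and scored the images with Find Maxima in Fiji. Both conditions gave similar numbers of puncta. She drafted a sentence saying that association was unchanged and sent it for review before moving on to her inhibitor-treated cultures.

Counting maxima is routine, but it throws away size. Agrin gathers these proteins into clusters, and clustering can enlarge puncta while their number holds steady. Neighboring amplification products may merge, although that explanation is untested. Her sentence is therefore premature.

She should return to the unsaturated images, outline the myotubes independently of the assay signal, and subtract background. One threshold, set from the single-antibody controls and retaining the untreated puncta, should serve the whole experiment. Analyze Particles should then exclude tiny noise, with no watershed, circularity filter or tight upper size limit. For each myotube she needs count, integrated intensity and mean punctum area, which is positive area divided by count.

Most importantly, she should choose her primary measure before examining the inhibitor samples, taking whichever distinguishes agrin-treated from untreated controls most consistently across independent cultures. That could still be count. Even for the clustering pair STIM1 and Orai1, laboratories differ on whether numbers rise, and nobody has established why. She needs to check how myotubes behave.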